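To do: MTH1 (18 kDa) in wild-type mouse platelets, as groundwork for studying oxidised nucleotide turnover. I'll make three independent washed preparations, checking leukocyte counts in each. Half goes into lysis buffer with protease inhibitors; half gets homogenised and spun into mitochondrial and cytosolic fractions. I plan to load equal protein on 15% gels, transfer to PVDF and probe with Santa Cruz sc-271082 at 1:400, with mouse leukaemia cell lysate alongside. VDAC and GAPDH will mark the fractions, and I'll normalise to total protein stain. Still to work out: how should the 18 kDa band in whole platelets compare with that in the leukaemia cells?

Equal protein loading compares MTH1 as a share of total protein. Leukaemia cells divide rapidly, maintain large dNTP pools and commonly express plenty of MTH1. Platelets have no nuclear DNA to replicate, and much of their protein is cytoskeletal or stored in granules. They do retain mitochondria and cytosol inherited from megakaryocytes, so some MTH1 is likely, and the leukocyte counts will tell me whether white cells could contribute.

Could an unrelated platelet protein be mistaken for it? That protein would have to both bind this antibody and run at almost exactly the same position. A 15% gel resolves this region well, including separating it from any mouse IgG light chain near 25 kDa, and the leukaemia lane shows where MTH1 runs. I have no particular reason to expect that coincidence, so a single co-migrating band is reasonable evidence for this groundwork.

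I expect an 18 kDa band in all three platelet preparations, at the same position as in the leukaemia cells and probably weaker, with the actual ratio to come from unsaturated, normalised blots.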